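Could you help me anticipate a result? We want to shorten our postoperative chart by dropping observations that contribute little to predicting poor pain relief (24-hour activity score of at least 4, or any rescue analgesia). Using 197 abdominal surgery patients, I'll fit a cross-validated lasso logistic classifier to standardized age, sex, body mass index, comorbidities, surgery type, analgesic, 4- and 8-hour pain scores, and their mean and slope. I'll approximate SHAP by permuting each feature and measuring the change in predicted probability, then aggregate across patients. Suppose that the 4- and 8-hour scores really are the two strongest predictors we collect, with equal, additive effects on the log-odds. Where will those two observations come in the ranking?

The mean and slope are exact combinations of your two scores, which matters greatly to a lasso. With equal, additive effects, the mean carries their whole signal, and after standardization one coefficient on it costs less penalty than two on the separate scores. The model will therefore tend to keep the mean and shrink both scores to zero or nearly so. Permuting a feature with a zero coefficient changes nothing, so expect the mean at the top and both observations low, although sampling noise may leave one some weight.

Dropping them would remove the very measurements that the mean requires. Refit without the derived features, then compare cross-validated performance with each observation omitted.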